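A product specification controls only some of what is in the container, so results can jump when the source changes.

Immunologists meet this with alpha-1-antitrypsin, a blood protein. Cells exposed to certain commercial preparations yield a fluid that curbs inflammatory signalling in other cells. Other preparations, at identical concentration, barely work, probably because purification leaves a reactive site on the protein in a different state.

Food chemists meet it with green tea extract. One commercial product can turn the water in margarine from roughly neutral to about pH 4, possibly through acid added as a stabiliser. Its advertised antioxidants would predict nothing of the kind. In each field, an effect of the preparation is easily credited to the named ingredient.

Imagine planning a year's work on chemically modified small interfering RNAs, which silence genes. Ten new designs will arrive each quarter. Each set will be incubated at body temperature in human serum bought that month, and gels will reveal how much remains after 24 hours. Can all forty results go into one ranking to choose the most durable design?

Each serum purchase is a new preparation, and its RNA-cutting enzymes are as unspecified as the extract's acidity or the protein's reactive site. A gentle autumn batch could look like a triumph of design, while a harsh spring batch buries the best molecule.

Among aptamers, another class of short nucleic acid, a heavily modified molecule can last over ten times longer in one human serum than in another. Whether these RNAs vary as much needs checking before the calendar is fixed.

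Start by testing an approved RNA drug of similar chemistry in at least three independent sera, none heat-inactivated. Freeze a year's aliquots of each, especially the most reactive. Every quarter, run that drug beside the new designs, sampling from five minutes through at least 24 hours. Rank the designs by their half-lives relative to the drug's, serum by serum.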